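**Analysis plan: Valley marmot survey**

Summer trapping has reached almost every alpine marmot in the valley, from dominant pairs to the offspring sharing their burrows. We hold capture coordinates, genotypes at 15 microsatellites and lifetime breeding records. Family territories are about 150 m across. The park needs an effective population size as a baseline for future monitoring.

A rushed estimate could be too low if relatives were excluded valley-wide. Although fewer siblings should raise sibship-based Ne, overly wide exclusion can reduce it by over a third in wolves. Whether marmots behave likewise is uncertain. We will therefore thin first-degree pairs within 150 m, run COLONY, and repeat at 75 and 400 m. We will prefer the distance tracking Ne = (kN − 1)/(k − 1 + V/k), with N territorial adults, and k and V the mean and variance of territory-winning offspring per completed life.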